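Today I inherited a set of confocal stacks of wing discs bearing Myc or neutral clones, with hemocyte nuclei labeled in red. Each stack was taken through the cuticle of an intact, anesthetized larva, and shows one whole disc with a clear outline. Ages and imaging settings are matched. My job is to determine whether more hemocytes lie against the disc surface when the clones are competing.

My first thought is about sample handling. On dissected, fixed discs, washing decides which hemocytes remain. No washing leaves a variable loose background, rough washing removes nearly everything, and three or four gentle washes can expose recruitment. Reports on that are mixed between labs, so with dissected material I would check it using a wash series.

These discs, though, were imaged inside the animal. Nothing was rinsed off, and the question concerns all the hemocytes at the surface in life. There is no wash step to calibrate, and an ordinary count answers it.

I will mask the genotypes, set one distance from the disc outline that qualifies a nucleus as adjacent, and count through each stack in three dimensions so that no nucleus is scored twice. Each larva is one replicate. I will plot every count, check that disc sizes are comparable, and compare groups with a negative binomial model. The report will give adjacent hemocytes per disc in living larvae, with the ratio between genotypes and its confidence interval.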